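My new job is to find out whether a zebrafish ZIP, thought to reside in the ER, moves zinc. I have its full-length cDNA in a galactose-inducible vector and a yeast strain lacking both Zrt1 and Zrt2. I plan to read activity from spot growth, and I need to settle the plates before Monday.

I should test for rescue by the chelator TPEN at 20 µM, alongside plain and 3 mM ZnCl₂ induction plates, with empty vector on each and a dextrose control. Scoring only improved growth could hide activity, since fly Catsup slows uptake-deficient ZHY3 yeast through excess cytosolic zinc. My fish protein may differ, but that is reason to check.

If induction slows growth, I'll keep the construct. I'll report results as consistent with zinc transport into the cytosol when its own spots improve on TPEN and zinc harms it more than the control.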